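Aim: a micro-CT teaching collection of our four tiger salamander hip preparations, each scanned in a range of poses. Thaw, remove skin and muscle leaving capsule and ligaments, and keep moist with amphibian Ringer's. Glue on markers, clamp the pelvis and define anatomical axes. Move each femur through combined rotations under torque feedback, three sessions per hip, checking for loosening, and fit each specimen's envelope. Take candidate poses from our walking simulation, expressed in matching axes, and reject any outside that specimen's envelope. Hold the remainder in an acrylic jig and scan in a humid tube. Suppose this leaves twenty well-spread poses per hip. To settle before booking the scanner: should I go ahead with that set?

Between thawing and its last scan, each hip is stripped, rotated repeatedly and held in twenty positions. The question is whether it remains an intact joint that can take up those poses without being forced.

Drying would stiffen the thin capsule and shrink the cartilage, but Ringer's during handling and a humid tube during scanning address that. Repeated loading could stretch the ligaments and enlarge the apparent range. Torque feedback limits that load, and checking for loosening across three sessions should expose it. Some relaxation will occur during a long hold, but the jig fixes the bones and the poses lie within a range already tolerated, so substantial movement or damage seems unlikely.

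A walking simulation might propose an impossible posture, particularly because the limit in one rotation depends on the other two. Here the envelope comes from combined rotations, the axes match, and every candidate is tested against the very specimen that will be scanned. The real capsule and joint surfaces also remain to guide the small translations that a simulation may ignore.

Removing muscle probably allows more motion than the living animal had, so passing the filter does not prove that a salamander uses a pose when walking. Conversely, a cautious torque limit may exclude some poses it does use. Either would matter for a study of gait, but the aim is a teaching collection showing a range of positions, and twenty well-spread poses meet it. Unstained cartilage will show poorly, leaving an apparent gap between the bones, but that is normal for micro-CT and does not misrepresent their positions. Contrast staining could itself shrink and stiffen the joint.

I would go ahead with that set and book the scanner. I am fairly confident that the risk of damaging the hips or recording misleading poses is low, because each pose has been screened against the measured limits of its own preparation.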